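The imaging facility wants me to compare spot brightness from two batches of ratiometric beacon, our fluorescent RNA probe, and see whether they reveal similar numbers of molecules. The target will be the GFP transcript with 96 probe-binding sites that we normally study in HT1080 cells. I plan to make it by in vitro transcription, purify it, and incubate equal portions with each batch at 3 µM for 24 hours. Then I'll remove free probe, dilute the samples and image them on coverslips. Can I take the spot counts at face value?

These spots will come from beacons collecting on RNA molecules that I have pipetted into a tube. The number of molecules available is set by the size of each portion.

The concentration and the long incubation did make me pause. In living HT1080 cells carrying this reporter, electroporating 1.6–4.8 µM beacon raises its mRNA and protein at 24 hours. Whatever drives that rise, it needs a cell that is making and turning over RNA. My purified samples have no transcription or cellular decay machinery for the probe to influence, so the count remains an ordinary measure of how well each batch labels a fixed supply.

I'll use RNase-free buffer and take both portions from one RNA preparation. After identical incubation and cleanup, I'll dilute them equally until the spots are well separated. Then I'll image the same number of fields with the same illumination and threshold, subtract local background, and compare spots per field and median brightness.

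I'm keeping 3 µM and the 24-hour incubation, and I'll read the counts in the usual way.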